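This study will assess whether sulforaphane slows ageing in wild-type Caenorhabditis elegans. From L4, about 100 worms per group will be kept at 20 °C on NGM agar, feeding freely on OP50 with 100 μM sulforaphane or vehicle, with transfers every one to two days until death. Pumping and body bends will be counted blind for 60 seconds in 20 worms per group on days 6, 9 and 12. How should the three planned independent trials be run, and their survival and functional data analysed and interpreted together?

The main thing to settle is what would distinguish slower ageing from longer survival alone. Your functional measurements help, although sulforaphane could change pumping or movement at any age. A young-adult baseline will let you separate a constant offset from a slower decline. Selective survival could also distort these scores, but most wild-type worms at 20 °C are still alive on day 12, so that bias should be modest.

Sulforaphane could also affect the live OP50. Serious underfeeding is unlikely on ample, frequently replaced lawns, and a bacterial contribution would not undo a benefit under these conditions. You would need a killed-food comparison before claiming direct action on the worm.

Run the three trials from separately synchronized populations with fresh plate batches, randomizing L4 worms across several plates per group. Add sulforaphane to cooled agar, match the vehicle and seed equal amounts of pregrown bacteria. Define L4 as day zero, transfer daily during egg laying and every second day afterwards, and score death by touch. Censor lost, bagged or ruptured worms under preset rules and report their numbers by group. For function, sample randomly across plates, count pumping on food and bends under one fixed condition, and record immobile living worms as zero.

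Show Kaplan–Meier curves and medians for each trial, then combine them with a log-rank test stratified by trial and a Cox model allowing for plate clustering. Analyse each functional measure with treatment, age and their interaction, accounting for trial and plate. Consistently longer survival together with slower functional decline supports slowed ageing on this diet. Longer survival alone supports lifespan extension, while better function alone supports a functional benefit. If pumping is already reduced in young treated adults, consider reduced food intake as the route to any extension.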